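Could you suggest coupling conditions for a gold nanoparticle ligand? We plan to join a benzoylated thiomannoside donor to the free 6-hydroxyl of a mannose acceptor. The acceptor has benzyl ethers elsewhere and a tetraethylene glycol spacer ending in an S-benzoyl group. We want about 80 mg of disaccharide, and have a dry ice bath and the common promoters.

Before choosing, notice that the element by which you will activate one partner also occurs in the other. A reagent drawn to that element may react at either site, and a long spacer hides nothing from a dissolved reagent.

Your intended site is the donor's anomeric sulfur, and the possible rival is the S-benzoyl thioester. With an S-acetyl acceptor, adding NIS/TfOH or p-TolSCl/AgOTf to the premixed partners can give almost no product, probably through attack on the thioester. The evidence is narrow, so your benzoyl version is a suspect rather than a certain failure, but you could lose the acceptor finding out.

I would use up the promoter before the thioester enters the flask. Dry the donor alone over 4 Å sieves in dichloromethane, cool to −78 °C, and add 3 equivalents of AgOTf, then exactly 1.0 of p-TolSCl. Once TLC shows no donor, slowly add 0.9 equivalent of acceptor, warm to −20 °C over an hour, and quench with diisopropylethylamine when it is consumed. This order can give about 70% with S-acetyl acceptors. For yours, budget on 50% and run a small pilot, confirming the product mass and the thioester carbonyl by carbon NMR before scaling up.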